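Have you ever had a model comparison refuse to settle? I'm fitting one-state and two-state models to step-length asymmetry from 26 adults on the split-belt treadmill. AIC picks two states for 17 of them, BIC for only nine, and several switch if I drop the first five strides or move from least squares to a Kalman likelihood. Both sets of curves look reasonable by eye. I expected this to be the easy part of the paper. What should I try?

Your data probably don't distinguish the models well within individuals, so I'd start with model recovery. The AIC and BIC disagreement is expected: two extra parameters cost 4 points under AIC but about 13 under BIC with 600 strides, so eight of your participants simply fall between those thresholds.

Simulate a few hundred datasets from each model, using your fitted parameters, actual belt schedule and realistically autocorrelated noise, then run them through your pipeline. If the generating model often loses under both criteria, the design can't support classifying individuals. If one criterion recovers it reliably, use that.

I'd then check three things:

- The noise model may be driving the result. Criteria computed from least squares assume independent errors, so a second state can win by absorbing slow wander. Check residual autocorrelation, and prefer the Kalman likelihood, with process and measurement noise, if its one-step prediction errors are roughly uncorrelated.

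- The first strides carry much of the evidence for a fast process, but also balance reactions. Keep them unless there is an independent reason, such as belt acceleration or a stumble, and report their exclusion as a sensitivity analysis.

- Some two-state fits may be stuck or degenerate. Use 20 to 50 starting points, constrain the fast state to learn faster and retain less, and look for parameters at their bounds. Because the models are nested, a worse likelihood for two states means the optimizer failed.

For the paper, I'd fit both models hierarchically and compare their predictions for held-out participants. A simpler option is to report summed criterion differences and plot each person's, treating those within about two points as ties. Fit any washout or readaptation data too, since a single adaptation curve constrains the models poorly.

If it remains ambiguous, say so and base your conclusions on early asymmetry, plateau and aftereffect size. A future experiment could add brief counteradaptation to test for spontaneous recovery, which a single state cannot produce.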